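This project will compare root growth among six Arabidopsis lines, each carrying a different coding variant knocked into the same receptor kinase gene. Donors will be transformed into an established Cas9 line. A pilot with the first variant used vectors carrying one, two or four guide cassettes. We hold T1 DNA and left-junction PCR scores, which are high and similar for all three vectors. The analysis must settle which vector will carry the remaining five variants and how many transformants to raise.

A junction band arises whenever one end of the donor joins the target as intended, whatever happened at the other end. Our scores therefore pool precise and imperfect alleles. Where one guide is already efficient, further cassettes can shrink the precise share severalfold without changing the total much, so similar scores do not make these vectors equivalent.

**Endpoint.** We will retest positive plants with primers outside both homology arms. The precise rate, p, will be plants with the correct full-length allele divided by all transformants screened.

**Comparison.** We will test for a trend in p across cassette numbers and measure indels in about twenty plants per vector. This local check matters because the effect rests on few loci and other groups' findings are mixed. With few events, a nonsignificant trend will not establish equivalence.

**Decision.** We will use one cassette if it reaches a few percent. A larger vector will be chosen only if single-guide yield is poor and the additions improve it.

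**Numbers.** Each variant will receive 3/p transformants, giving about a 95% chance of recovering that line.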